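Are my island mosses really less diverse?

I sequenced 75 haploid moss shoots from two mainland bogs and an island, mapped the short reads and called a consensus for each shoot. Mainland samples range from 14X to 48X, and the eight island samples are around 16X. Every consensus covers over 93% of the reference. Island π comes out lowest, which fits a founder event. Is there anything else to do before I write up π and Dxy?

Writing this up now could credit a founder event with diversity lost during base calling. Lightly sequenced shoots can look overly alike even when their consensuses are almost complete. Restricting the analysis to sites present in all 75 will not rescue it, because that mostly spares conserved, reference-like sequence and sacrifices variable sites.

Calculate distances pair by pair, dividing differences by every quality-filtered site the two shoots share, whether variable or not. Use the mainland's wide depth range to see where distance to the reference, and to a fixed panel about equally related to all three populations, stops increasing with depth. Estimate π and Dxy from shoots past that point, allowing missing calls.

If 16X falls short, select shoots near 16X from your better-sampled bog and compute island π divided by their π over identical regions. A ratio well below one supports reduced island diversity, whereas a ratio near one suggests depth produced the gap. In that case, also sequence some island shoots more deeply before setting island Dxy beside the mainland estimate.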